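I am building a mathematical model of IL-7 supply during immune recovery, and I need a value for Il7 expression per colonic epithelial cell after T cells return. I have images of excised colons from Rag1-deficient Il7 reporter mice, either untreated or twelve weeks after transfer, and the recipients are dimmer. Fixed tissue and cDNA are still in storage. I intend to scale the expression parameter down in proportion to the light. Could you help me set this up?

Give producer number and expression separate parameters, because expression may need to go up. T cells consume IL-7, reversing epithelial hyperplasia and apparently easing the repression of Il7 through its receptor. Cell loss dominates the image but largely cancels in Il7/β-actin, since reference RNA disappears too.

Estimate producer number from your fixed tissue, then divide the fold change in light by the fold change in producers. Use that as your rough expression multiplier. Findings vary between labs, so check its direction against Il7/β-actin from your cDNA, where I would expect a modest increase.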